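Seeing fruit flies favour bait over water, a hasty reader credits the recipe. Yet plain agar also draws far more visits than water, for unknown reasons, and sometimes rivals the bait.

Similarly, rising electrical resistance across gut cells given live yeast suggests tighter seals between the cells. But it can rise while the seals open, possibly because settled yeast add resistance themselves. Both comparisons confuse a particular property with simply having material there.

**Exercise**

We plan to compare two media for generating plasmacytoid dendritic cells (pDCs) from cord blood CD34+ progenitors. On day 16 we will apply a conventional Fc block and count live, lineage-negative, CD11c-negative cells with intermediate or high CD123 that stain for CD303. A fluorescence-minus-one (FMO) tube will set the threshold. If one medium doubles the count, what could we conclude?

**Solution**

The FMO lacks the whole CD303 antibody, although only its antigen recognition interests us. Whatever any similar material would do is then scored as specific. Just as a bait is also a droplet, an antibody is also a protein that Fc receptors can capture. A medium favouring receptor-rich cells could therefore win without making more pDCs.

In these cultures, CD303 staining of CD123-intermediate cells can be largely nonspecific, probably through the receptor CD64, and can survive a conventional block. The doubling shows only that more cells bind the reagent.

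Unlike the appeal of a droplet, this binding can be suppressed. Incubate cells with human IgG plus a blocker such as TruStain FcX, starting at 2.5 µL each in 50 µL, for 15 minutes at room temperature. Stain without washing. This nearly eliminates the intermediate signal, and the media can be compared on CD123-high cells, which retain CD303.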